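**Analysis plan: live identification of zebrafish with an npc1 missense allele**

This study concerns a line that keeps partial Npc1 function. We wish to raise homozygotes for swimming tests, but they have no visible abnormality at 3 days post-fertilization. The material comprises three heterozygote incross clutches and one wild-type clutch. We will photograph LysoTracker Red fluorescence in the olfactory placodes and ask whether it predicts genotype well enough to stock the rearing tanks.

The primary measure will be fluorescence remaining after two hours without dye. Initial brightness is unsuitable because even null mutants begin only slightly above their siblings. Nulls become recognizable as the siblings fade. Whether a partial-function allele behaves similarly is unknown, and evidence for nulls is itself limited.

Larvae will receive 1 µM dye for one hour, followed by three rinses. They will then rest individually in dye-free egg water, protected from light at 28.5°C. Placodes will be scored as bright or dim at two hours, with additional scores at one and three hours. If stained wild types are still bright at two hours, we will renew the water and wait longer.

Every pilot larva will then be genotyped. For each interval, purity will equal homozygotes picked divided by all larvae picked. Recovery will equal homozygotes picked divided by all homozygotes present. Random picking would give a purity near one quarter.

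We will adopt the interval with the best purity that recovers enough fish. If none separates the genotypes, we will stock tanks by DNA genotyping.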